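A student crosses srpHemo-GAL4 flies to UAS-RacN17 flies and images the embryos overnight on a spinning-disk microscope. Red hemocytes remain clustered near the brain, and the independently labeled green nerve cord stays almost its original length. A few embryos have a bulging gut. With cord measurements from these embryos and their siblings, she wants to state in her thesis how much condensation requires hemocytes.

**1. Why would her comparison exaggerate the requirement?**

The trapped cells keep depositing collagen IV in the head. This appears to add damage, including gut herniation and cord deformation, and shortening fails more severely than when hemocytes are absent.

**2. Which embryos should she use?**

She should eliminate the cells with a serpent allele that prevents their formation. Staining at stages 13–14 and later must confirm their absence throughout the embryo, head included. She should report any herniated guts or damaged cords and analyze those embryos separately.

**3. What should she calculate, and what does it mean?**

She should track tail position and length every few minutes for about twelve hours from stage 15, comparing the fast and slow phases with age-matched siblings. With S = (initial length − final length)/initial length, dependence is 1 − S(depleted)/S(control). This reflects every hemocyte function, so it does not isolate collagen. The trapping bias rests on limited evidence, and she can check it by imaging her original cross alongside.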